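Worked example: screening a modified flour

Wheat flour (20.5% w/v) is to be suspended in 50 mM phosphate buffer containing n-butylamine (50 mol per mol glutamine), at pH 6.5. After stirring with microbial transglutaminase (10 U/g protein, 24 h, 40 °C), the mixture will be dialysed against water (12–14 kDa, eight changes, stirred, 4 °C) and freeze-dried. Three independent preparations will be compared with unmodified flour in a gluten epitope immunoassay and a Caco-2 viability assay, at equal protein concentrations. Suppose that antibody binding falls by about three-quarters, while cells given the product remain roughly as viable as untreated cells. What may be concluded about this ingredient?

Microbial transglutaminase attaches primary amines to glutamine side chains. Gluten epitopes are rich in glutamine, so adding butyl groups can stop antibodies from recognising them. The attached amine is held in a stable amide bond, while the unused excess remains in solution until dialysis.

Free butylamine is toxic, so it is worth estimating how much could remain. If the flour is about 10% protein and a third of that is glutamine, the mixture contains roughly 50 mM glutamine residues and 2.5 M amine. That is a lot, but butylamine is only 73 Da, and at pH 6.5 it is a very water-soluble cation that passes freely through the membrane. Even a modest tenfold dilution at each of eight changes would lower it to tens of nanomolar. Clearance a thousand times poorer would leave tens of micromolar, still well below the millimolar levels at which simple amines typically harm cells. Weak ionic binding to the flour would retain little. Carry-over is therefore too small to alter the interpretation, which agrees with the normal viability.

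The immunoassay compares equal amounts of protein, so the loss of sugars and salts during dialysis does not explain the lower signal. A substantial fall is what would be expected if glutamines in or beside the epitopes had been modified.

We may conclude that the treatment reduces antibody-detectable gluten epitopes to about a quarter of the original level, and that the product shows no evident toxicity to Caco-2 cells at the dose and exposure tested. It has passed this first screen and merits testing, after digestion, with coeliac patient T cells. With a quarter of the binding remaining, it is a flour of reduced immunoreactivity and is still far from gluten-free.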